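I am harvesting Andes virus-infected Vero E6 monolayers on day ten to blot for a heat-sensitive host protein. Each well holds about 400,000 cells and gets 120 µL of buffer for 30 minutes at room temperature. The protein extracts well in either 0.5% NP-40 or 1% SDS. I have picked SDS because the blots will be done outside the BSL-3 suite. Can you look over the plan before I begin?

Make NP-40 your candidate. Expect hantavirus-infected monolayers to remain infectious in unheated 1% SDS, even though it cuts free virus by roughly four logs. Half an hour in 0.5% NP-40 can leave no detectable virus. The warning about SDS is better supported than the reassurance about NP-40, so confirm it in your own wells.

Apply the complete NP-40 buffer to at least three of your densest day-ten monolayers, using the lowest volume you would permit. Clear the detergent with two cycles of dilution and 100-kDa ultrafiltration. Put what is retained onto fresh cells for at least 7–9 days, and passage again if possible. Then run an immunostained plaque assay on the medium, because Andes virus causes little visible damage.

You need two controls to come up positive. Infected wells given saline and processed identically show that you can recover virus. Processed uninfected lysate given a small virus spike shows that residual detergent is not hiding survivors.

A single positive treated well fails the procedure. If all are negative, seek biosafety sign-off before anything leaves.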